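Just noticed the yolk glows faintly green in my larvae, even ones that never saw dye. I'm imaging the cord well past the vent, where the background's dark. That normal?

Yes, that's normal. Yolk is naturally autofluorescent, especially under blue excitation, and seeing it in larvae that never met the dye tells you it isn't leakage or stray labeling. Since the yolk and its extension end at about the vent, and your background is dark where you image, it shouldn't affect your recordings. Carry on as you are.

If you later move forward to the cord above the yolk, close down the field diaphragm or frame the shot to leave the yolk out. An undyed larva imaged at your usual settings will show how much background to expect there.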